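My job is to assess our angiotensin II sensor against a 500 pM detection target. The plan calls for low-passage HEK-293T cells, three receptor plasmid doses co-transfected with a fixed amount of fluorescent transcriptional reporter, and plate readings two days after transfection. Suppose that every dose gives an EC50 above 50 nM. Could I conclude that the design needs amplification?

Three agreeing curves would feel convincing, but they would share a delivery method that loads cells very unequally. Wherever that happens, the well's response probably reflects a jumble of expression levels as much as the circuit itself. Changing the dose just gives me another jumble. For this sensor, the transient EC50 can sit over two orders of magnitude above the stable one, so all three curves could wrongly condemn it.

I could conclude only that it is insensitive when transiently expressed. To judge the design, I need at least the receptor integrated. I'll use a selectable Sleeping Beauty transposon, select for about ten days, and measure the pool's EC50 beside transient cells, with identical reporter, medium and timing. Then I'll see whether responses near 500 pM are graded and exceed the vehicle mean by three standard deviations. If they're marginal, I'll screen a few dozen clones before proposing amplification.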